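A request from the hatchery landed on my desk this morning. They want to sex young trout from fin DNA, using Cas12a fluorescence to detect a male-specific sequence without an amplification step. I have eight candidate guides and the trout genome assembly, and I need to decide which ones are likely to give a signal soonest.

Normally I would take the guide with the fewest PAM-adjacent seed matches, but that ignores how long each match detains the enzyme. Equally common decoys can leave guides with severalfold different slowdowns. Instead I'll rank the first eight guide bases after the PAM, seeking five or more purines and then minimal GC. Such seeds are typically hindered least, and pyrimidine-rich ones, uracil-rich especially, most. Because this is unverified for trout and for targets so scarce, I'll spike target into female DNA at realistic levels and choose by time to half plateau.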